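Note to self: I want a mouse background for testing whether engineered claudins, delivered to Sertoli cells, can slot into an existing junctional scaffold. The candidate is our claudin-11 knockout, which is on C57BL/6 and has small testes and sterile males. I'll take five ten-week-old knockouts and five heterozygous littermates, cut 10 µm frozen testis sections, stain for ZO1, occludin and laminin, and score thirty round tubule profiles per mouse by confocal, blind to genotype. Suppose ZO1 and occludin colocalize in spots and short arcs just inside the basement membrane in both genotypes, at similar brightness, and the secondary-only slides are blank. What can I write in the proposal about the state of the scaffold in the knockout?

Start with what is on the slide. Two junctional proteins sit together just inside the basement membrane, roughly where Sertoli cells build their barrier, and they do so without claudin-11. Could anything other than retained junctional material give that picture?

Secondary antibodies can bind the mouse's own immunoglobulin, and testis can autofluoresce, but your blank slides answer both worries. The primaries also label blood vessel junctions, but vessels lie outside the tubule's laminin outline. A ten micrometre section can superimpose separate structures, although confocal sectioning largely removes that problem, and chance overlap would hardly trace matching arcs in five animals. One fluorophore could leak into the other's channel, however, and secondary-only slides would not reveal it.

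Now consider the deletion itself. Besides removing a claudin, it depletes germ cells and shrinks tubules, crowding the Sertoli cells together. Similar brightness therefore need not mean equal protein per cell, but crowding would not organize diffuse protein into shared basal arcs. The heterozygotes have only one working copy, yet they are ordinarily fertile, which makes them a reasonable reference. Notice, though, what that reference looks like. Their junctions presumably run unbroken around every Sertoli cell, and yet all you see is spots and short arcs. The belts lie along the tubule wall, so a transverse slice catches only pieces of them.

Now imagine breaking those belts into separate islands while leaving them at the same depth. A slice would again show basal spots and arcs containing both proteins. Even severe disruption could therefore pass as a match between genotypes. These facts cannot tell you whether your knockout is disrupted in that way, but it is a serious risk after removing a major binding partner of ZO1, and your project depends on there being a network to join.

I would write, "ZO1 and occludin remain basally colocalized in adult claudin-11 knockout tubules; whether they form a connected scaffold has yet to be established." Settle that before choosing the background by teasing out intact tubules, staining for ZO1 and imaging the junctional layer face-on in confocal stacks. Process heterozygous tubules alongside, since they must show a connected mesh before you can blame any gaps on the deletion. I am confident that the sections support this wording and nothing stronger.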